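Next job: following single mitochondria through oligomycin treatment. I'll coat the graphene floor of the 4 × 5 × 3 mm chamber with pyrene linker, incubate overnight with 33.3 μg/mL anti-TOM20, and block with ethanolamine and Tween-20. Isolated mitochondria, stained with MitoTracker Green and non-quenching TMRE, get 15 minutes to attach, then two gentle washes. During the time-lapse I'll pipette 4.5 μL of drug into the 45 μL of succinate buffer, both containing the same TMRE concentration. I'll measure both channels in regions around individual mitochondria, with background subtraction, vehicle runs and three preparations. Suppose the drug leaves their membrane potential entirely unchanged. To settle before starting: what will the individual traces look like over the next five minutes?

I'll first ask whether the addition could move the mitochondria out of their regions. The 45 μL covers 20 mm² to a depth of about 2.3 mm. Delivering 4.5 μL over a second gives a bulk flow of roughly 0.5 mm/s and a shear rate at the floor of around 1 per second. On a micron-sized particle that means roughly 0.01 pN, or perhaps 1 pN near the pipette's jet. An antibody bond can briefly withstand tens of piconewtons, and each mitochondrion probably has several, since the coating supplies around a microgram of antibody where a monolayer needs roughly a tenth of that. The ones I image have also survived two washes. Unless I touch the floor or squirt directly at the field, losses should be rare, and would show in both channels together.

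Next I wonder whether the dye signal could change at constant potential. The volume rises by 10%, but TMRE is matched, so its free concentration and equilibrium uptake should barely move. Graphene quenches only within tens of nanometres, a small and constant part of a tethered mitochondrion. Bleaching over five minutes should be modest at sensible exposure and shared by the vehicle runs.

Could anything run out? The buffer holds roughly 10 nmol of oxygen, while even a microgram of mitochondria would use only around 0.5 nmol in five minutes, with more entering from the air. Succinate at ordinary millimolar levels is in larger excess still.

So I expect essentially flat traces in both channels, each mitochondrion staying near its own starting brightness and looking like those in the vehicle runs. There may be a brief blip at pipetting, slight fading and an occasional spontaneous TMRE flicker, but no shared step or sustained drug-specific change. I can go ahead as planned, adding the drug gently and away from the imaged field.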